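A hasty reader of a worm's movement analysis might conclude that it changes behaviour every few seconds. But if the model assumes Gaussian scatter, single outlying frames force false switches, breaking up bouts that really last much longer.

Cell lineage analysis can likewise suggest startlingly fast growth when a roughly built family tree is frozen and only its dates are refitted. Misplaced cells possibly push divisions too early. What the two share is a wrong fixture, offset by whatever can still move.

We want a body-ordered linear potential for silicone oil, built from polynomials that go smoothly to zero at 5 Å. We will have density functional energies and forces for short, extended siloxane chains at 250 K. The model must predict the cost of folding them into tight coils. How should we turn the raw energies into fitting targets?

Choosing targets also chooses a fixture, the energy of separated atoms.

| Case | Held fixed | Left to compensate | Possible false finding |
|---|---|---|---|
| Worm | Noise shape | State sequence | Brief bouts |
| Cells | Tree shape | Division dates | Fast growth |
| Silicone | One-body energies | Interaction terms | Easy coiling |

Subtracting the mean would put separated atoms level with intact chains. In small-molecule potentials, that can convert an unsampled torsional barrier into an energy drop, probably because the interactions need not form a binding well. The evidence is thin, so for siloxanes this is a suspicion to test.

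The tree is best left free, but this baseline should be pinned correctly, since it can reshape the surface wherever data are missing. Calculate isolated Si, O, C and H in their ground spin states with the training settings. Subtract their sum for each chain, and fit the resulting binding energies with forces, allowing no intercept or further centring. A centred fit may win narrowly on test error, so compare both against reference torsion scans into coiled shapes, where any spurious drop should show.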